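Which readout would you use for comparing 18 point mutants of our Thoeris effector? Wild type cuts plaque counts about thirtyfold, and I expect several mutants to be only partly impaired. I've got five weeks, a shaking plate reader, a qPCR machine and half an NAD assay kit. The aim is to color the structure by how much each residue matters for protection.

I'd use liquid infection curves in the plate reader. A thirtyfold window is narrow for ranking partial mutants by spot titer, while growth across several phage doses gives a graded measure of protection.

- Spend week one on wild type and empty vector. Infect at an OD600 near 0.1, at multiplicities from 0.001 to 10, reading every 10 minutes, and choose the three doses that separate them best.
- Run all mutants at those doses plus uninfected, which reveals toxicity. With both controls, that's 80 wells, so one plate is a full replicate. Repeat on four days, shuffling positions.
- Calculate area under each curve, stopping before resistant cells regrow, and divide by that strain's uninfected value. Average across doses, scale from empty vector (0) to wild type (1), and put the scores in the B-factor column for coloring.
- Use the remaining time to confirm five or six mutants by full-plate plaque counts and, if you have a tag or antibody, blot the impaired ones, since unstable protein can masquerade as an important residue.

If the pilot curves separate poorly, try measuring phage multiplication, since partial defense can cut yield without changing plaque counts. Infect triplicate liquid cultures at a multiplicity of 0.001, sample before phage on empty vector plateaus, and titer supernatants on a defense-free strain. This may not widen the window for Thoeris, so test the controls before running all 18. Failing that, use triplicate full-plate counts throughout, which can resolve roughly twofold differences. Skip qPCR, and save the NAD kit for a few interesting mutants, because NAD depletion needn't track protection.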